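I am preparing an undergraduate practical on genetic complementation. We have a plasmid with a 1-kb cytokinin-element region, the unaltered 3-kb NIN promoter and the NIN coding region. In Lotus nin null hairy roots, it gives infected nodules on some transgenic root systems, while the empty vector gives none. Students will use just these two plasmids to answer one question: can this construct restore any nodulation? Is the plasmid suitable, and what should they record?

Yes, use the plasmid you have. A short enhancer becomes a liability when people mutate promoter motifs and infer which processes need them. Its marginal activity can make a motif appear indispensable for nodulation, which is why that work calls for about 5 kb around the NIN cytokinin-element core. Your students will leave the promoter unaltered and ask only whether any rescue occurs. The 1-kb version answers that question, so recloning is unnecessary.

Have them identify transgenic roots with the transformation marker, inoculate both groups together, and score them on the same day. For each plasmid, they should divide the number of transgenic root systems bearing nodules by the number examined. Fluorescent rhizobia and a few sections will confirm which nodules are infected. Include wild-type plants to show that the inoculum and growing conditions work.

Expect infected nodules on somewhat under half of the complemented root systems, so provide plenty of seedlings and pool the class data. Nodules with the construct and none with the empty vector support the conclusion that it is sufficient for partial rescue.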